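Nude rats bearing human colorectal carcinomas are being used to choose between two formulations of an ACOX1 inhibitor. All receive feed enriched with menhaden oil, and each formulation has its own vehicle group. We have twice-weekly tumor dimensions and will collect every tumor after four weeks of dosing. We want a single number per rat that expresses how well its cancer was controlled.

Begin with what the balance registers:

Intact mass = living cancer + dead tissue + stroma + free fluid.

With fish-oil feeding, blocking ACOX1 can reduce the first term without measurably changing tumor size, apparently because fluid, necrosis and perhaps stroma compensate. Ranking formulations by bulk could therefore discard the better one.

Remove the last term physically by bisecting and draining every tumor alike, leaving mass D.

Separate the remaining terms microscopically. Area fractions in representative sections estimate volume fractions, which approximate mass fractions when densities are similar. Scan complete sections at three or more evenly spaced levels, since choosing well-preserved fields would omit the damage. Blind to formulation, measure C, the area of pan-keratin-positive cancer cells with intact nuclei outside H&E-defined necrosis. Measure T, all tumor tissue including necrosis and stroma, without skin or empty spaces. Then:

Viable burden ≈ D × C/T.

Compare each formulation with its vehicle on this quantity, reporting both factors. Support for the masking comes from limited mouse work, so check whether fluid, necrosis or stroma differs among your rat groups.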